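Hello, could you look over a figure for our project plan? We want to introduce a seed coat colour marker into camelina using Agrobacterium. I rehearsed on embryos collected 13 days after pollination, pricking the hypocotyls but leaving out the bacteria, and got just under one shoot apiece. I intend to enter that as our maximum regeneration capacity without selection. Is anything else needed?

Calling that a maximum could understate your capacity by half or more. Pricked camelina embryos can make two to three times as many shoots when also inoculated, although unpricked ones gain nothing. The evidence is early, so test your own line. Prick at least three dishes of 20 embryos and immediately inoculate them with your actual strain, alongside pricked-only and pricked, mock-inoculated controls. Grow all with Timentin and no hygromycin. At ten weeks, enter the inoculated group's shoots per starting embryo in your plan. Until then, budget for about three.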